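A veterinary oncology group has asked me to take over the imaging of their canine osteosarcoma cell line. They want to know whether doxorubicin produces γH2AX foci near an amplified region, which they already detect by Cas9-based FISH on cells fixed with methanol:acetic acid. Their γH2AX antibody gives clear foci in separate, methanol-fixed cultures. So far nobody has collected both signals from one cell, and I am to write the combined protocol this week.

Above all, I must get both the primary and the fluorescent secondary onto these cells before they touch acetic acid. Simply staining the group's FISH preparations would fail, because the acid extracts histones and mild damage would all but disappear. Staining that is already finished survives the same treatment. Perhaps the antibodies precipitate in place, though that is unproven.

I will start with prechilled 100% methanol for 5 minutes at −20°C, rinse in PBS and block in 1% BSA. The primary goes on overnight at 4°C, followed by an Alexa Fluor 488 secondary for an hour at room temperature. Next comes freshly mixed, cold 1:1 methanol:acetic acid for 20 minutes at −20°C, and three PBS washes. Then I can do the Cas9 nickase binding, helicase unwinding and probe hybridization at 37°C.

I am tempted to lock the antibodies down with formaldehyde, but they should not need it, and crosslinks would probably make the DNA harder for Cas9 to reach.

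I can plan around the focus numbers they see with methanol, starting at about 50 cells per condition in each replicate and revising once I know the spread. The pictures may look worse, with signal-to-background anywhere from unchanged to roughly a third of normal, and overlap scores may slip. I will therefore tune segmentation on slides that have been through everything, and only compare treatments prepared the same way.

The evidence comes from a little work in human lines, and other labs' outcomes are mixed, so I need my own check in dog cells. I will prepare untreated, lightly damaged and heavily damaged cultures three ways: methanol only, acid then antibodies, and antibodies then acid. The last should track the first, especially at the low dose. H2B should mirror the DNA stain, whereas a diffuse rim would suggest extraction. Finally, I will count again after the whole FISH procedure.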